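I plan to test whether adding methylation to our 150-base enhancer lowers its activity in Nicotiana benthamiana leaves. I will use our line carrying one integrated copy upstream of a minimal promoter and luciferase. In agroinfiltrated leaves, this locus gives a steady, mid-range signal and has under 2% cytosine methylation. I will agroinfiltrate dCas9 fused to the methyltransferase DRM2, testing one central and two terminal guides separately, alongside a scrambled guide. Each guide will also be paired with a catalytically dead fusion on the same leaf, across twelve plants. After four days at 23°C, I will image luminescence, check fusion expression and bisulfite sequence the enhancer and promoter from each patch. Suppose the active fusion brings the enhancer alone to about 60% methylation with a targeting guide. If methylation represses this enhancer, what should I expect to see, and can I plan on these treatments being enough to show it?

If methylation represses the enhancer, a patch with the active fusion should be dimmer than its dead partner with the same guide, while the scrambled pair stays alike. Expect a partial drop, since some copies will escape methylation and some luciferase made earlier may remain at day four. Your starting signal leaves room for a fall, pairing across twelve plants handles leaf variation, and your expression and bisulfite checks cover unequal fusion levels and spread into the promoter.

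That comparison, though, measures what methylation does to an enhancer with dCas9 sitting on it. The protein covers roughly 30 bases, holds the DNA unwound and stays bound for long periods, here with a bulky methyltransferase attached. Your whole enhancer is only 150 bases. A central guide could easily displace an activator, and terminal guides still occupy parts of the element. Each patch receives only one guide, however, so about four fifths of the enhancer lies outside the footprint, and the covered part differs among your three guides. Nothing you describe suggests that binding at every one of those positions would shut it down. Whatever occupancy does cost is shared by the active and dead partners, and the scrambled patches show its size. Dividing the targeting to scrambled ratio for the active fusion by the same ratio for the dead fusion therefore isolates the effect of catalysis.

There is also plenty of methylation left to add. Your single integrated copy stays below 2% even after infiltration, so you will be comparing an essentially unmethylated enhancer with one at about 60%, while the promoter remains clear.

If methylation represses this enhancer, that ratio of ratios should fall below one across the twelve plants for a guide that methylates it, although the size of the drop cannot be predicted from the percentage alone. The treatments are sufficient to show this, and I would go ahead without adding any.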